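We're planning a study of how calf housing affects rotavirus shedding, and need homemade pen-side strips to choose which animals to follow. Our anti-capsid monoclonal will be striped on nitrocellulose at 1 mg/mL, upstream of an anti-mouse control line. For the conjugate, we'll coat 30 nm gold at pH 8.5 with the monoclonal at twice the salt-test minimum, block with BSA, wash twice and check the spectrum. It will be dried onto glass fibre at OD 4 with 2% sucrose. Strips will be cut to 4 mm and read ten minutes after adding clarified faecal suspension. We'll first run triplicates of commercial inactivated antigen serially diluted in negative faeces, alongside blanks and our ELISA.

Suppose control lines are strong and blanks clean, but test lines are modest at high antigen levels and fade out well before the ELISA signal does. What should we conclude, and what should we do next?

Strong control lines show that your conjugate releases, flows and carries mouse antibody, but they say little about antigen capture. Some gap from the ELISA is expected, since it has long incubations and enzyme amplification. Modest lines even with abundant antigen, however, suggest that something else is limiting.

My main suspicion is that you are using the same monoclonal on both sides, so the gold and the test line compete for one epitope. A repetitive capsid normally permits this, but the antigen meets the conjugate first and may reach the line with its accessible sites covered. That becomes more likely as antigen is diluted, and more so if inactivation has broken particles into small fragments. An ELISA that captures antigen before adding detector escapes this competition. Adding more gold, the obvious remedy, could therefore make your strips worse, although results differ between labs and some such strips improve with more conjugate.

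A conventional hook effect fits poorly, because lines should strengthen on initial dilution. Free antibody left from coating could compete, but two washes should remove most of it. Gross aggregation or faecal clogging is hard to reconcile with a sound spectrum and strong controls, and 1 mg/mL is an ordinary striping concentration. Slow binding or too little conjugate remains possible, so masking is only my leading explanation.

Before rejecting the antibody, run the same antigen dilutions on strips without conjugate pads, comparing antigen premixed with conjugate against antigen run first, followed by buffer and then conjugate. Do this at your present gold dose and at a quarter and twice that dose, keeping volumes and reading times matched. If running antigen first restores the lines, masking is likely, and you should adopt that order or a lower dose that performs as well. If only more gold helps, the conjugate was insufficient, and if nothing helps, the antibody probably captures poorly under flow. Until this is settled, choose calves by ELISA, since these strips would risk enrolling only heavy shedders and distorting your housing comparison.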